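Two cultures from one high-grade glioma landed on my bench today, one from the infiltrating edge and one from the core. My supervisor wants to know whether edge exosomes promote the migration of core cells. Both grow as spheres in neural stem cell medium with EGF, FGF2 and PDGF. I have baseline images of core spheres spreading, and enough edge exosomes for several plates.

Ordinarily I'd add edge exosomes and compare with controls, but a flat result would be ambiguous. Core cells sit in their own exosomes and three growth factors, so they might already respond as much as they can. I'll build depletion and replacement into plate one.

That requires a GW4869 concentration, probably 10–20 µM, that lowers vesicles per core cell while sparing viability for seven days. Half the spheres will stay in that dose and half in equivalent DMSO. Within each half, I'll give either liposomes or exosomes from untreated edge cells, using 10 µg/mL protein at seeding and at 48-hour intervals. Daily images will give me fold change in area.

The number I care about most is how much migration edge exosomes recover in drug-treated spheres. If the drug clearly slows spreading, I'll divide that recovery by the amount lost. I'll also replace with an equal dose of core exosomes, since either source might do. Saturation is still a hypothesis, and recovery wouldn't let me claim that edge exosomes speed up untreated core cells.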